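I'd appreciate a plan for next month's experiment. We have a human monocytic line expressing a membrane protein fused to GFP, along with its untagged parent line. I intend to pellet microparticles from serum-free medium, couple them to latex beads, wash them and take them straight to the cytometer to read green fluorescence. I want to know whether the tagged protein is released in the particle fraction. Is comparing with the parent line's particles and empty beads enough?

Fluorescence reports where a label is, so its meaning depends on how the label got there. When the label is an added antibody, microparticle preparations can stain even though their source cells lack the antigen. Such experiments need the same antibody tested on particles from at least two antigen-negative cell types.

Your cells make the label as part of the protein, and no antibody enters the tube. Neither stray antibody binding nor antibody aggregates can create your signal. Your background is the natural fluorescence of beads and particles, which your proposed controls measure.

1. Grow the tagged and parent lines at matching densities in the same medium, and collect for the same length of time. Check that viability is similarly high in both.

2. Clear the cells by low-speed centrifugation, then pellet and wash the particles from both lines with identical spins.

3. Measure particle protein and couple equal amounts to equal numbers of beads. Take a tube of empty beads through the same incubation and washes, keeping everything away from strong light.

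4. Confirm with intact tagged cells that the fusion is being expressed and that the cytometer sees GFP. Then choose settings that put the empty beads on scale, and hold them fixed for all bead samples.

5. Gate on single beads and record median green fluorescence. Subtract the parent-particle value from the tagged-particle value, and show the empty beads as the baseline.

6. Repeat with independent harvests to see whether the difference is larger than the variation between preparations.

The result will describe the pelleted fraction as a whole, since each bead collects many particles, and that matches your question. Go ahead with the two controls you proposed. If the tagged preparation is consistently brighter than both, report that the protein's GFP signal is present in the released particle fraction.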